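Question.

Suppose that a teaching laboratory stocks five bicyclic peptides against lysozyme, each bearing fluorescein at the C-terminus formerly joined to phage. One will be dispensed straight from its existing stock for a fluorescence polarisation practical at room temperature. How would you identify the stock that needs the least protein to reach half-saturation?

Model answer. Each binder is represented by a single labelled form, and an attachment can weaken binding by obstructing a contact or changing a shape. Even an end that tolerated phage may not tolerate fluorescein, which can make a nanomolar bicyclic peptide look micromolar. Rejecting the peptide itself would therefore require testing the other label position or the unlabelled form.

That error, however, arises only when a conjugate's affinity is attributed to its parent. Here the students will pipette the very conjugates being compared, so any penalty from the dye belongs in the answer.

Simply titrate lysozyme into about 1 nM of each stock under the class conditions, fit anisotropy with the quadratic binding equation, and choose the lowest Kd.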